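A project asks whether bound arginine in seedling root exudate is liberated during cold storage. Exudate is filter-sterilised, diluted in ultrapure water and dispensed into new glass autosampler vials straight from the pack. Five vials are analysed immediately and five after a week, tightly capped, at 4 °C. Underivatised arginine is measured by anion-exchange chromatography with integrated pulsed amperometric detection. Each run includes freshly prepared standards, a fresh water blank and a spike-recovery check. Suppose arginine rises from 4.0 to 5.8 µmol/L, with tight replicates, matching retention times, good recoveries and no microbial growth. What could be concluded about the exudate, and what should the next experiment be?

Amperometric detection identifies a compound only by when it elutes and by its ability to oxidise at the electrode. For most amino acids this is enough, because they are anions in alkaline eluent and the column separates them from other material. Arginine is the exception. Its guanidinium group keeps much of its positive charge, so it elutes close to the void, alongside almost anything else that is poorly retained. A matching retention time is therefore weak evidence of identity.

That matters if something besides arginine could accumulate during the week. Tight caps and refrigeration make the roughly 30% volume loss needed to explain the rise implausible. Fresh standards account for detector drift, and microbial production is unlikely in filtered samples showing no growth. The vials, however, are unwashed, and new glass can release alkali, borate and surface residues into water. Such material could disturb the electrode response near the void or contribute an overlapping peak, and the stored samples have had a week longer to collect it.

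None of the controls covers this risk. The fresh blank has had no prolonged contact with glass. A spike is recovered correctly on top of an additive interference, and vials from one pack could leach consistently enough to give tight replicates. Real liberation also remains plausible, since peptidases pass through sterilising filters and can work slowly at 4 °C.

The result thus shows a rise of 1.8 µmol/L in apparent arginine, which cannot yet be attributed to the exudate. The next experiment should repeat the week's storage with both exudate and ultrapure water, each in the same glass vials and in rinsed polypropylene, measuring all four on days zero and seven. If the signal grows in glass-stored water, or in exudate only when held in glass, the container is implicated and storage should move to polypropylene. If it grows similarly in exudate in both materials while the blanks stay flat, confirm the increase by LC-MS, and pursue the bound source only if arginine itself has risen.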